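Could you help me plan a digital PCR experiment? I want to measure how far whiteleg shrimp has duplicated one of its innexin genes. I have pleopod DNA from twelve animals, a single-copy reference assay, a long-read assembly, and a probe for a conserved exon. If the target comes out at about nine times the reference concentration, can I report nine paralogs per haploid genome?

Find out where your amplicon sits before interpreting that ratio. Whiteleg shrimp carries multiple near-identical copies of an integrated nimavirus, roughly 280 kb long, whose innexin-like genes appear to inflate the annotated family. Digital PCR will count any matching template, whether the DNA around it is host or viral.

1. Locate every match to your primers and probe in the assembly.
2. Align those contigs against each other and follow the shared block to its ends, even across hundreds of kilobases. This matters most, because both the gene and its nearest neighbours can look like shrimp genes.
3. Run protein and profile searches across the block. A target among several large DNA virus genes, such as polymerase, capsid and envelope genes, is virus-borne. One in distinct, ordinary shrimp sequence can be analysed as a paralog.
4. Leave targets unassigned where the contig is too short to show their surroundings.

Real host duplicates may exist alongside viral copies. If your assay matches both, describe the ratio as total target copies, list the viral loci separately, and base the duplication claim on the host loci.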